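Ten minutes in alkali at 95°C sounds like the end of double-stranded DNA. Yet I read that tuberculosis cultures extracted this way with GenoLyse, then precipitated and cleaned on beads, make good sequencing libraries with an enzyme that requires paired strands. How enough DNA survives or pairs again is unexplained.

My other reading concerned picking neurons out of frozen sections with a laser. People settle for nuclear labels, expecting solvents to extinguish anything that shows cell shape. But fluorescent proteins fused to membrane channels stay visible through ethanol and xylene. Both times, a plausible argument about damage discourages a measurement that works.

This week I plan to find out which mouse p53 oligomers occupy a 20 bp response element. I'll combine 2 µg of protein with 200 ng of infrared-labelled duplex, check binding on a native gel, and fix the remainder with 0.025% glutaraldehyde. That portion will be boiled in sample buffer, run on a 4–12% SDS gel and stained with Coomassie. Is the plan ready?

I see that I have given up on a label partway through without testing whether it lasts. A readout needs only some durable remnant, which processing often leaves. My duplex is the counterpart of the usable DNA and the fluorescent outline, and I have assumed that SDS removes it because glutaraldehyde hardly reacts with duplexes. I would end up with a shift that I cannot size and a ladder that could have formed without DNA.

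Mildly fixed p53 actually carries a short duplex through a cold SDS gel, at the tetramer and higher bands. The mechanism is unknown, and the hot extraction tells me nothing about whether this complex tolerates boiling. So I will fix for 20 minutes, omit the heat, and run at 4°C and 150 V for about 3.5 hours, alongside a binding-defective mutant that should carry no dye. I'll scan before staining and overlay the images to see which oligomers hold the element.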